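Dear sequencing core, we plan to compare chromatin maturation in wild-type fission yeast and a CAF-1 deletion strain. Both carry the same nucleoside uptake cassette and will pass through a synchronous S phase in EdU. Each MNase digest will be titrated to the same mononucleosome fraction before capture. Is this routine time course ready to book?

Uneven digestion is the usual worry, but your titration covers that. My concern is that cells must replicate while carrying the label, and labels can disturb what they report. The actin marker Utrophin-GFP, for instance, slows the fly fat cells whose migration it reveals. If EdU burdens your mutant more, you could mistake that stress for an assembly defect.

In budding yeast, limited evidence shows that 50 μM EdU, tolerated by wild type, can activate the checkpoint and severely impede S phase in the CAF-1 mutant cac1Δ. Nobody knows why, and for your species it remains a suspicion.

Before booking, compare DNA-content profiles and checkpoint activation in each strain with and without EdU. If either changes, adapt the budding yeast solution: shift both strains from heavy-isotope to light medium and isolate replicated nucleosomal DNA on CsCl gradients.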